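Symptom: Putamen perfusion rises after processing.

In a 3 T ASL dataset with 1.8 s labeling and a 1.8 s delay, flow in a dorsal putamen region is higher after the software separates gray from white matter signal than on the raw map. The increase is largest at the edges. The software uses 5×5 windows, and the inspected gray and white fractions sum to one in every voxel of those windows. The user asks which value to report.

Report the corrected value. Two-tissue regression misleads when its windows contain cerebrospinal fluid (CSF), whose label inflates cortical signal by roughly 10% and choroid plexus signal by roughly 30%. There, a CSF column is the default, although arterial contamination stops it from measuring exchange. Here, gray and white matter fill every voxel, leaving no fluid signal to misassign. Fit ΔM = pGM·mGM + pWM·mWM as usual, with tissue fractions p, and quantify flow from mGM. The rise is expected, because weakly perfused white matter diluted the raw edge values.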